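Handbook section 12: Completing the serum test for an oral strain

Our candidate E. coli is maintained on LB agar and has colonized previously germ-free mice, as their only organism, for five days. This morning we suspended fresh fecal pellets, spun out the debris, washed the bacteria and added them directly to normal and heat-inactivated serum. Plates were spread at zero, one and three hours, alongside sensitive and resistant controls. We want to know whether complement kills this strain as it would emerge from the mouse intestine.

Analyze these plates in the usual way.

1. Confirm where the tested cells last grew. Rich broth can make a strain look serum-sensitive when it would multiply after growth in minimal medium or the gut. These cells went from feces into serum without culture, so that concern does not arise and no extra medium comparison is needed. Earlier storage on LB agar does not matter after five days in the animal.
2. Check the controls, because death of the sensitive strain and survival of the resistant one show that the serum discriminates properly.
3. Calculate F = CFU(t)/CFU(0) for each tube, which corrects for unequal inocula. Keep values above one, since they show replication, while values below one show killing.
4. Calculate log₁₀(F in inactivated serum/F in normal serum) to estimate how much of the effect is due to complement.
5. Repeat with fresh pellets on separate days to capture variation, and report the result as measured. State that the mice had no competing microbiota, because a conventional gut may differ.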